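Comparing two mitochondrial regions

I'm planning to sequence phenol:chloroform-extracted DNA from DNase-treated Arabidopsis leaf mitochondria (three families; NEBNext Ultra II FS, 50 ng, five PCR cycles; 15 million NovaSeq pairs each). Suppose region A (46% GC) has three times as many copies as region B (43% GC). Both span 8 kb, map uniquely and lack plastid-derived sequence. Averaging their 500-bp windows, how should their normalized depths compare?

Follow a copy of each region from leaf to flow cell. During grinding, spins and the DNase incubation, both sit behind the mitochondrial membranes. If an organelle breaks, its DNA is digested, and if it stays intact, its DNA is protected. Individual plant mitochondria can carry incomplete genomes, so selective loss is conceivable, but turning 3:1 into 2:1 would require A to survive a third less often than B. Nothing here links either sequence to more fragile organelles, and appreciable replication during cold waits is unlikely. Once the DNase is stopped and the mitochondria are lysed, phenol:chloroform strips away the proteins and both regions enter the aqueous phase alike.

Next, each copy is enzymatically cut into short fragments, so whether it came from a linear, branched or circular molecule hardly matters. Fragmentation and PCR do have sequence preferences, but 43% and 46% GC both lie in the range that amplifies comfortably. Reaching 2:1 through PCR would take roughly an 8% disadvantage for A in each of the five cycles, which is implausible for such similar compositions. Local cutting preferences will largely average out over sixteen windows per region.

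Finally, the reads could be joined by lookalikes from the large mitochondrial insertion on nuclear chromosome 2. However, that DNA starts out at lower copy number, is depleted during isolation and lies exposed to the DNase, so it should add very little to either region.

The molecules should therefore reach the sequencer in nearly their original proportions. Expect A to have about three times the normalized depth of B in each family, a log2 difference near 1.6. Individual windows will scatter, but as a rough estimate the regional ratio should fall within 10% or so of three. Normalizing each library divides both depths by the same factor and leaves that ratio unchanged.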